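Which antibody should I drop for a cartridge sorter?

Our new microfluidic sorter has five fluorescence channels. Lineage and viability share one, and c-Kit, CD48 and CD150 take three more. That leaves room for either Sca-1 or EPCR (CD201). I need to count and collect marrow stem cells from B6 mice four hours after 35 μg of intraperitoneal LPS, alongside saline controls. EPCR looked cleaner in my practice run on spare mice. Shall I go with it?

Your four-hour harvest decides this: keep Sca-1. By then, LPS has sharply reduced EPCR on stem cells, so any sorter gating on it will discard responders and show a loss that never happened. Resting practice mice cannot reveal that.

Count and collect Lin⁻ c-Kit⁺ Sca-1⁺ CD48⁻ CD150⁺ cells in both arms. Their number appears stable under your conditions, though evidence is sparse. Run an aliquot with all the markers on a larger analyzer to check for Sca-1 shifts and report EPCR separately within that gate.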